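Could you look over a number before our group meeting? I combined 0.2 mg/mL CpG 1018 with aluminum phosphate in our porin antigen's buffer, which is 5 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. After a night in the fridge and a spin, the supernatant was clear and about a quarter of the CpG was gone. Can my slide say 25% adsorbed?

Hold that figure until you have run aluminum-free CpG through the same process with and without LDAO. At 0.05%, this detergent can apparently precipitate CpG even in clear, neutral saline. That is the first suspect, since negatively charged aluminum phosphate should bind little. A buffer-matched control alone could share the loss and conceal it.

Reports are few and inconsistent, so let your tubes decide. If their supernatant concentrations agree within replicate error, report 1 − (sample/control). If LDAO lowers recovery, reduce it as far as porin solubility allows and confirm full recovery before remeasuring binding.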